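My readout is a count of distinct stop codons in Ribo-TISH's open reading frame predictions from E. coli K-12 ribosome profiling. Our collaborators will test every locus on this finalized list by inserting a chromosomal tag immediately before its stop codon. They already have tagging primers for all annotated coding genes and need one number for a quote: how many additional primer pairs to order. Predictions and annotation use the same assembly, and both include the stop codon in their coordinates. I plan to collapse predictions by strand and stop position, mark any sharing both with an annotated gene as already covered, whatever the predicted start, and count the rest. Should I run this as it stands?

For the count to equal the order, each distinct stop must need one primer pair, and an existing pair must serve any prediction ending at that stop. Both follow from the tagging design, since the primers target the sequence on either side of the insertion point. An extended or truncated version of an annotated protein has the same insertion point, so ignoring the start is right. The tag may not distinguish those versions, but that does not change the primers needed.

Could collapsing merge things that need separate tags? With no splicing to consider, predictions sharing a strand and stop also share their final reading frame, so one insertion tags them all. An antisense or out-of-frame prediction inside a known gene has its own stop and is correctly counted as new. Tagging it might disrupt the host gene, and some predictions may be false, but your collaborators will test every locus on a finalized list, so neither possibility alters the order.

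That leaves whether the same stop gets the same position in both files. The shared assembly rules out shifted sequence, and including the stop codon in both rules out a three-base offset. Neither fixes the numbering convention, however. Ribo-TISH reports zero-based, half-open genomic intervals, whereas GFF, GTF and GenBank annotations are one-based and inclusive. Their right-hand coordinates agree, but their left-hand coordinates differ by one, and the left end is where a minus-strand stop lies. Comparing the raw numbers would therefore count already covered minus-strand genes as new. This is a matter of reading the files consistently and leaves your counting rule intact.

Run it as planned, adding one to Ribo-TISH's left coordinates if your annotation is one-based and your import has not already converted them. The number of unmatched stops is the number of additional pairs to quote.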